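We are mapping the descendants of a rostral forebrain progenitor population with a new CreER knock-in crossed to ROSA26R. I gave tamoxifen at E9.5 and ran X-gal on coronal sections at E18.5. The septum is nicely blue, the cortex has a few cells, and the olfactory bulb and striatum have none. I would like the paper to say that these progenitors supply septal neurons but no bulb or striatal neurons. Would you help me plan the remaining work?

Your blank sections cannot yet support that claim. A neuron turns blue only if recombination occurred in its lineage and it still expresses the reporter.

1. Put your first effort into recombination. With suitable drivers, ROSA26R labels most adult forebrain neurons, including those of the bulb and striatum. Confirm that CreER is active in your progenitors before they make those neurons. Remove any remaining neomycin cassette from the driver, since it can reduce labeling. Compare pulses at E8.5, E9.5 and E10.5. Each marks cells roughly 12 to 48 hours later, and a day's delay can lose much of a region's label.

2. If the regions stay blank, cross the driver separately to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ. The Tau allele reports neurons but misses progenitors, so keep ROSA26R for locating the source. ROSA26R appears to miss some neurons in Fgf8-CreER and Fgf17-CreER lineages, even at E18.5, for unknown reasons. That evidence is qualitative and other labs' results are mixed, so test your own line and apply no correction factor.

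3. Compare the crosses at E18.5 with identical tamoxifen treatment and matched section levels. Label found only with Tau points to a ROSA26R false negative. Raise some Tau animals to about six weeks to identify mature subtypes.

4. Co-stain for subtype markers. Double-positive cells divided by reporter-positive cells gives the lineage's composition. Double-positive cells divided by marker-positive cells gives its labeled share of a subtype. Even sparse label may include most of a rare subtype, and the best-labeled subtypes set a rough lower bound on recombination efficiency.

5. Investigate surprising label with no-tamoxifen controls and in situ hybridization for Cre.

Meanwhile, report that the septum and cortex receive cells. For the bulb and striatum, write that no contribution was detected at E18.5 with this driver, an E9.5 pulse and ROSA26R.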